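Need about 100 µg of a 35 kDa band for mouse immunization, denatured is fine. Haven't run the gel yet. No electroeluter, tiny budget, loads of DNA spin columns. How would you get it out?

I'd use ordinary SDS-PAGE, then crush and soak the band. A 35 kDa protein diffuses out well, so you don't need the DNA columns, whose buffers won't dissolve polyacrylamide.

Load 200 to 300 µg of target across one or two 1.5 mm, 12% gels with a single wide well, allowing for about 50% recovery. Don't fix the gel. Soak it in ice-cold 0.25 M KCl for five minutes, cut out the white band against a dark background, and rinse it in water. If it's hard to see, stain an edge strip with Coomassie as a guide.

Crush the slice finely and rock it overnight at room temperature in two to three volumes of 50 mM Tris, pH 8, 150 mM NaCl and 0.1% SDS. Spin, collect the liquid, and extract again for two hours.

Precipitate the pooled liquid with four volumes of cold acetone overnight at -20 °C to remove most of the SDS. Spin hard, dry briefly and resuspend in sterile PBS. A fine suspension is fine for immunization. Estimate the yield on a gel against BSA standards, and allow 10 to 25 µg per injection.

If recovery disappoints, homogenized gel can be injected directly, provided your animal protocol allows it, though it causes more local inflammation.

The columns are an option if your band resolves on 5 to 10% agarose. Melt it at 15-fold dilution in 5 M NaI and 1 M NaCl (final), adding 1% DTT before heating so the protein doesn't stay stuck on the silica. Bind, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. Try a spare band first.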